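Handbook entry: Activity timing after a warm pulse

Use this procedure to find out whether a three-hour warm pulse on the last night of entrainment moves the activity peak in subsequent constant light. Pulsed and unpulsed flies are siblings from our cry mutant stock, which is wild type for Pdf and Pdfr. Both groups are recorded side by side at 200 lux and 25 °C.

1. Check the genotype. Several light intensities are needed when flies lack both CRY and PDF signaling, because brightness can then reverse an apparent shift. This stock retains PDF signaling and its phase barely varies with brightness, so proceed at 200 lux.
2. Fit each fly's cosine peak on the same days in both groups, so that elapsed time is matched.
3. Take circular means, since times wrap, and calculate ((pulsed − unpulsed + 12) mod 24) − 12.
4. Report the shift with a bootstrap interval and the recording conditions. Positive values indicate a delay.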